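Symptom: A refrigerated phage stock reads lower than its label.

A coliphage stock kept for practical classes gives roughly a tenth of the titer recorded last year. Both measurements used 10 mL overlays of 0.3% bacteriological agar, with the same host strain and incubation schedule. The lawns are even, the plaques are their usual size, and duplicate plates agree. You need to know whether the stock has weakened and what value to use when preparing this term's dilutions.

Likely cause: The stock has lost infectivity in storage.

The overlay deserves suspicion when a low reading follows a move to agarose or to more concentrated agar. At the same low percentage, agarose can give plaques half as wide as agar does, or smaller, and fewer of them. Conventional 0.5-0.75% overlays can read severalfold below softer ones, probably because a stronger gel hinders phage movement.

Here, both readings came from 0.3% ordinary agar poured at the same volume. That is already the recommended starting recipe, and an unchanged gel cannot explain a changed count. Treat the decline as real and retiter in the normal way.

1. Mix the stock gently and make a fresh tenfold dilution series, changing tips at each transfer. This guards against a dilution slip, which duplicates from a single series would share.
2. Combine 0.1 mL of each suitable dilution with the usual amount of fresh host culture. Add 10 mL of your molten, tempered overlay and pour it onto a 1.5% agar base. Prepare duplicates.
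3. Leave the plates level for 30 minutes at about 20 °C. Incubate them as before, with the lids up if the top layer could slide.
4. Count the plates that have plentiful but clearly separate plaques.
5. Calculate PFU/mL as the mean count divided by the product of milliliters plated and dilution. For 0.1 mL of a 10⁻⁶ dilution, divide by 10⁻⁷.
6. Write the new titer and date on the tube, and base the class dilutions on that value. If too little activity remains, replace the working stock from your archive.

There is no need to test other gels to explain this drop. Keep the present recipe so that next year's reading can be compared directly with this one.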